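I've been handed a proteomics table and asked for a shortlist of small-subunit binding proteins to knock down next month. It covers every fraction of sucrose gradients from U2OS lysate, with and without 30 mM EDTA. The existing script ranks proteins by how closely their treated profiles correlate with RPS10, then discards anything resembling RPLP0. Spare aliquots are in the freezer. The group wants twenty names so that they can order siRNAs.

My ranking depends on the reference actually marking the subunit. At this EDTA concentration, RPS10 seems to fall off almost entirely, so the script could reward ordinary soluble proteins at the top. RPLP0 partly detaches too, which compromises the filter. I'll measure 18S and 28S rRNA in the spare aliquots and rank against those profiles, separately for each condition. Evidence for the stripping is sparse, so I'll plot RPS10 against 18S to check it here. Candidates that move to the top stay unresolved, since real binders can be released as well. The order should wait for the RNA.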